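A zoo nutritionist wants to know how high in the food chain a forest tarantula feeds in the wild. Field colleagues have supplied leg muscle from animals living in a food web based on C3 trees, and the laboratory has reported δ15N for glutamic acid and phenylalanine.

The glutamic acid minus phenylalanine difference, D, starts near −8.4‰ in leaves and gains 7.64‰ at each of n ordinary feeding steps. The spider itself apparently adds just 1.89‰, so D = −8.4 + 7.64n + 1.89.

Counting the plant, those steps and the spider gives a trophic position of n + 2:

TP = 2 + (D + 8.4 − 1.89)/7.64

Treating every step as ordinary loses 1 − 1.89/7.64, or about 0.75 levels. The spider value rests on little evidence, so check it by comparing D in captive tarantulas and their long-term food.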